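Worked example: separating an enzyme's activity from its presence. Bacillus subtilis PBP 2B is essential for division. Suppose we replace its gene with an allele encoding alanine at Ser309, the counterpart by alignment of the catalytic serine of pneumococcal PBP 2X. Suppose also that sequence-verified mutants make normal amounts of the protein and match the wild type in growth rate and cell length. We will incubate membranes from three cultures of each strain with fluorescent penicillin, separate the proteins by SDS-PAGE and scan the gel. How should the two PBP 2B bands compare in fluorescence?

The wild-type PBP 2B band should be clearly fluorescent, while the mutant band should show essentially no signal above background in all three preparations.

Penicillin mimics the D-Ala-D-Ala end of a peptidoglycan stem peptide. The catalytic serine attacks its β-lactam ring and forms a long-lived covalent ester, which keeps the dye attached to the protein during SDS-PAGE. Alanine lacks the hydroxyl group needed for this reaction. Any penicillin held noncovalently in the mutant's active site is released when the protein is denatured.

Does the mutant's normal growth suggest that the alignment picked the wrong serine? That would require a misalignment of the strongly conserved SxxK catalytic motif, which is unlikely between these closely corresponding division proteins. Normal growth also has a straightforward explanation. Deleting PBP 2B removes a component needed to assemble the division machinery, whereas the substitution leaves that component in place, and other transpeptidases can supply the cross-linking.

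The other penicillin-binding proteins should still be labelled in both strains, confirming that the probe worked and the lanes were loaded comparably. Because the mutant makes normal amounts of PBP 2B, its missing fluorescence reflects a loss of active-site chemistry.

Together with the normal growth and cell length, a dark mutant band would indicate that division under these conditions requires the presence of PBP 2B but can proceed without its transpeptidase activity.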